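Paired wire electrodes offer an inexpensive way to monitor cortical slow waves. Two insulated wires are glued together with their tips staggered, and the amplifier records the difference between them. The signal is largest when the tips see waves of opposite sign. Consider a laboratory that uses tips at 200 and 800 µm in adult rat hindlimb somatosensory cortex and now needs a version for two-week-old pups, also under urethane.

Lengthen the deep wire to roughly 1,500–1,600 µm, leaving the other near 200 µm. Adult delta reverses near 400 µm and is most negative in layer V. At days 14–16 it reverses gradually around 750–900 µm (layers IV–V) and is most negative in VI. The layers already have adult-like thickness, but their middle-layer synaptic currents are immature. An adult pair thus barely reaches the reversal, and a scaled-down pair may lie wholly above it. Because these targets are provisional, first confirm opposite polarities in several pups against a distant reference.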